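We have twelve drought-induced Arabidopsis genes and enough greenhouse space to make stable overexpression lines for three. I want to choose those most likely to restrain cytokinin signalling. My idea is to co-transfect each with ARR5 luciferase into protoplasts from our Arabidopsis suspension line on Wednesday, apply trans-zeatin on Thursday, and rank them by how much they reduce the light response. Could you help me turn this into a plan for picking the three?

Move the start of the readings to Wednesday, about six hours after transfection, and assess all twelve genes both with and without ARR2. By Thursday, the mock wells would be brighter and the induction severely reduced. You would be allocating greenhouse space on small differences in a response that had largely gone.

First, make two sets of transfections from the same protoplasts. Use 3 µg of reporter throughout, and add 0.5–2 µg of ARR2 plasmid to one set, choosing a single dose for all its wells. Bring everything to the same total DNA with empty vector. The supply of B-type regulators restricts the response, and ARR2 lifts the hormone-specific signal by a factor of about seven or more while roughly doubling basal light.

Second, give each set the twelve candidates individually, plus three controls. Empty vector defines the full response, wild-type ARR22 shows inhibition in either set, and non-phosphorylatable ARR22 provides an inactive comparison. Allow replicate treated and mock wells for each.

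Third, add D-luciferin to 200 µM at the six-hour mark and collect light every five minutes. One hour in, add trans-zeatin to 1 µM or the matching solvent. Leave the reader running for another ten hours.

Fourth, integrate each curve and subtract the mock area from the treated area. Compare each candidate with empty vector from its own set. In the set without ARR2, subtraction leaves a small number that can overlook true inhibition, so overlay the curves and compare their total areas as well.

Finally, repeat with fresh protoplasts and keep the two rankings separate. ARR4, ARR7 and ARR15 all block the reporter on its own yet fail to do so with extra ARR2, and a drought gene could behave the same way. Make your lines from the three most convincing, reproducible inhibitors, counting those that act only without ARR2 as fully eligible.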